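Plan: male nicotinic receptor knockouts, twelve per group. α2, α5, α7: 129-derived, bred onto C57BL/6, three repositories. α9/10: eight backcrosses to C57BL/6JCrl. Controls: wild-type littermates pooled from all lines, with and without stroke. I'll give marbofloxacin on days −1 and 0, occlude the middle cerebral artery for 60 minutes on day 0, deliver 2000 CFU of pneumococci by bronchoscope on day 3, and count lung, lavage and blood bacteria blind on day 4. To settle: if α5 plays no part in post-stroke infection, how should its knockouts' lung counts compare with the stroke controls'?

Your α5 knockouts will differ from the pooled controls in a little more than α5. They carry their own residual 129 DNA, particularly around the targeted locus, and may differ in C57BL/6 substrain and colony flora. Only some controls are their littermates, so pooling won't cancel those differences exactly. Mouse strains do vary in pneumococcal susceptibility, but all your lines have been bred onto C57BL/6, which removes most of that variation. Lung counts after stroke can easily span a couple of logs within a group, so with twelve mice, background would need to shift them by very roughly tenfold to give a convincing false effect. That is a lot to expect from the remaining differences. It is worth marking the controls by line when you plot them, though only a gross difference would show.

I also considered whether marbofloxacin could linger and suppress the inoculum, making every group look alike. Mice clear it with a half-life of hours, so little should remain three days after the last dose, and there is no evident reason for α5 loss to alter that. Your controls without stroke will also show whether the model has produced a clearance defect for a knockout to modify.

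If α5 plays no part, you should expect its knockouts' day 4 lung counts to be about the same as the wild-type stroke controls', with broadly overlapping distributions. Both should be higher than those of the mice without stroke, which should clear much of a 2000 CFU challenge. The pooled controls are a reasonable comparison for that prediction, although a match would exclude only a large α5 effect.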